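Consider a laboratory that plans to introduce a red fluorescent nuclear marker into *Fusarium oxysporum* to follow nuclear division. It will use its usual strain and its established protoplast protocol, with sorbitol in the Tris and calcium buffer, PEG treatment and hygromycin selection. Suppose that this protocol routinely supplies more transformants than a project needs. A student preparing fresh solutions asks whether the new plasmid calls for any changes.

The buffer sugar deserves attention when a fungus has no working transformation procedure. In *Ilyonectria vredehoekensis* and *I. robusta*, for example, sorbitol or sucrose at 200 g/L yields hardly any transformants, whereas the same weight of mannitol with 40% PEG4000 yields tens of times more. Good regeneration offers no assurance there, because *I. vredehoekensis* regrows best on sucrose. For an unfamiliar fungus, one therefore compares sugars by the transformants they produce.

Here that evidence is already in hand. The strain routinely gives ample transformants in sorbitol, as several *Fusarium* species can, and a new fluorescent insert is no reason to reconsider the sugar. Changing it would trade a dependable procedure for one needing fresh validation.

The student should prepare the sorbitol buffer and PEG solution to the existing recipes, transform the protoplasts alongside a no-DNA control, select on hygromycin, and examine resistant colonies for red nuclei. The protocol should be used as it stands.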